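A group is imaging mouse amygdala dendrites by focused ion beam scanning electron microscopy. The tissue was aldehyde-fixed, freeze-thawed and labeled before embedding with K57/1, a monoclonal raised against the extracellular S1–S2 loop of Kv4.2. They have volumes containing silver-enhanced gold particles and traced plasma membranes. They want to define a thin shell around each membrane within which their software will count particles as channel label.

Derive the shell from what places a particle.

Silver grows on gold, gold follows the antibody, and the antibody binds whatever it recognizes in processed tissue. Taking outward as positive:

particle position = binding-site position after processing + probe offset + imaging error.

An outer shell assumes that the first term is positive because the immunogen is extracellular. Yet K57/1 labels the cytoplasmic side in fixed rodent amygdala. Grain size and oblique membranes cannot explain this, since the antibody also gives intradendritic peroxidase product and labels the protoplasmic face of replicas. An outer shell would therefore miss most of the label.

It follows that the sign must be measured for each antibody and preparation:

1. Record signed distances on both sides of sharply resolved membranes, expecting a negative peak here.
2. Compare with a Kv4.2 C-terminal antibody, and confirm the compartment with peroxidase.
3. Check that the peak disappears in identically processed knockout tissue.
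4. Place the shell over that validated peak.

These checks matter because the evidence is limited and qualitative, and the cause is unknown. The shell locates label without establishing native topology.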